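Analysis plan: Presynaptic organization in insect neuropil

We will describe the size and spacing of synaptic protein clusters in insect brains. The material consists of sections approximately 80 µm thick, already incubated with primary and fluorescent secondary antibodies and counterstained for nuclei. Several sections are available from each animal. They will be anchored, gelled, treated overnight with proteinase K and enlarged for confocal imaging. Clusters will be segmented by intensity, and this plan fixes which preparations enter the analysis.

Proteinase K-digested sections can still bind antibodies, even though much of their original fluorescence may be gone. Expansion further dilutes that fluorescence by the cube of the linear factor E, so segmenting directly expanded gels could miss faint clusters.

Our default preparation will therefore be immunostained twice. Following digestion and PBS washes, gels will receive primary at its initial concentration and duration, then secondary at 1:250 for two days at 4 °C, with washes after each. Expansion will follow. The timetable includes at least four days for this.

Because the benefit rests on qualitative evidence and may vary among epitopes, we will first divide sections from one brain among four conditions: one round, two complete rounds, repeated secondary alone, and no primary at any stage. At equal depths and acquisition settings, we will calculate (mean intensity − background) × E³. Each E will be the expanded-to-unexpanded ratio of mean nuclear diameters, from ten same-type nuclei per section.

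An advantage of complete restaining over secondary alone will suggest that new primary contributes. We will omit restaining only if it merely raises background or one round already permits reliable segmentation.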